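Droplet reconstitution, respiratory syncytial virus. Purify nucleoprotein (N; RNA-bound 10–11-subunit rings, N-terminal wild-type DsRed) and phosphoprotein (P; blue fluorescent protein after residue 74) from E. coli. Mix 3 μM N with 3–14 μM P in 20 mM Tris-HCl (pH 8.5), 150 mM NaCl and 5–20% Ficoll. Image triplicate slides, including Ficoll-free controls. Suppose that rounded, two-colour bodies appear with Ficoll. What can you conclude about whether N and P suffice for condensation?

Let's draw what we have in the tube and count the connections. N is a ring of 10 or 11 subunits wrapped with bacterial RNA. P is a tetramer with flexible arms that bind N. Two multivalent partners like these could well condense by themselves.

Now we add the tags. Wild-type DsRed is an obligate, tightly associated tetramer, and each ring carries 10 or 11 copies. Some may assemble within their own ring, but neither number divides by four, and nothing stops tags on different rings from joining. We have therefore given N a way to crosslink into networks without P. Could that be too weak to matter? It is unlikely, because DsRed stays tetrameric well below our 3 μM, and phase boundaries are very sensitive to valency. Even a few links per ring could turn a soluble mixture into a condensing one. P would then enter through its normal binding to N, giving us two colours either way. Roundness would not distinguish the two explanations either.

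Next we consider the Ficoll. Crowding is a reasonable stand-in for cytoplasm, so needing it only qualifies the claim. However, it favours association of tag-linked clusters as well as native complexes, so our Ficoll-free slides cannot separate them. An N-only slide would help if it showed bodies, but a clear one would not exonerate DsRed, since the tag and P could be needed together.

We can conclude only that DsRed-tagged N–RNA and tagged P assemble together under crowding. Native N–RNA and P may well suffice, but this experiment does not establish it. We should repeat it with untagged proteins, viewed by differential interference contrast or spiked with a few percent of dye-labelled protein, or at least replace DsRed with monomeric mCherry. If droplets still form, require both partners, fuse and recover after photobleaching, we can claim sufficiency under these conditions.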